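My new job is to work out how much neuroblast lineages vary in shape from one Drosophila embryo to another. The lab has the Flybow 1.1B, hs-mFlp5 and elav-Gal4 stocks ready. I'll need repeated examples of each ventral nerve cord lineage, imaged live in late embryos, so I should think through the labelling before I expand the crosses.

The usual move would be one heat shock at stages 5–8, but that would give me too few examples of roughly a fifth of the lineages. The scarce ones are NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4, all late to delaminate. I can't judge variability from an occasional clone.

Other embryos, shocked at stage 11, will fill those slots. So I need two hour-long lays, one left for 2.5 hours at 25°C after collection ends and one for 6 hours. Each gets just one 28-minute bath at 37°C on sealed plates, and I'll image at stages 16–17.

I also mustn't mistake incomplete labelling for biological variation. Early neuroblasts' clones usually omit the first-born cells, though an early motorneuron occasionally shows up. Perhaps recombination tends to follow the first division, but that's an interpretation. The later shock won't restore those cells, and complete embryonic lineages would call for DiI in single neuroectodermal cells.

I'll expand enough flies for both cohorts and restrict my comparisons to the reliably labelled parts of each lineage.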